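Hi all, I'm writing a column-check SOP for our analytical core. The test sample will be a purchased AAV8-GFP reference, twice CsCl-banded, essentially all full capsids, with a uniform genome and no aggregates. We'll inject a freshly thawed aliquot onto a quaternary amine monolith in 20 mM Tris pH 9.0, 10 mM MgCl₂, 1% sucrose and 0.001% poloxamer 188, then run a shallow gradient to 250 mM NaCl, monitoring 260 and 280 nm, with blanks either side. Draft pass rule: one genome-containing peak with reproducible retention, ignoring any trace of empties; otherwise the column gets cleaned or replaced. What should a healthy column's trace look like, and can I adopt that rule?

Two rounds of CsCl banding make the reference uniform in buoyant density, which mainly reflects its DNA-to-protein ratio. A quaternary amine monolith separates by surface charge, a property that banding has not selected.

The one-peak rule comes from column tests with chemically uniform compounds, for which a split peak implies channelling, fouling or a damaged bed. Full AAV capsids do not meet that condition. Each assembles from a variable mixture of VP1, VP2 and VP3, and particles can differ in deamidation, other modifications and exposure of protein termini. A shallow gradient at pH 9 is designed to resolve small charge differences, so it may also separate full capsids from one another.

The other explanations for extra peaks are largely excluded. The stated quality of the reference removes aggregates and mixed genome lengths, fresh thawing limits handling damage, poloxamer limits adsorption, and the blanks reveal carryover. None of these removes charge variation already present in the vial.

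A healthy trace may therefore show a small early empty signal, with A260/A280 around 0.6 to 0.7, followed by a main full peak with shoulders or additional peaks, each near 1.3 to 1.4. The number cannot be predicted for this lot. The draft rule risks condemning a good column, and could even pass a worn one that merges the components into a single reproducible hump.

Absorbance ratios alone cannot settle the matter, because a flow defect would also split the sample into peaks of equal ratio. Before the SOP is issued, run replicate injections on a new column and, if several full peaks appear, dilute and reinject each separately. Fractions that return to their own positions are real subpopulations and belong in the reference trace. If each regenerates the whole pattern, interconversion or a flow fault is implicated, and the pattern should be accepted only if a second good column reproduces it.

The one-peak requirement should be replaced by agreement with that lot-specific trace in retention, width, relative areas and recovery, with cleaning or replacement triggered by departure from it.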